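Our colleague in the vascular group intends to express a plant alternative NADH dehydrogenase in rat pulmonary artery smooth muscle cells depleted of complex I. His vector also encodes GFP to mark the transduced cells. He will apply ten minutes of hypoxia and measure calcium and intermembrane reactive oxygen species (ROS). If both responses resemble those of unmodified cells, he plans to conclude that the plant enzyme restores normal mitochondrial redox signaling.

Add a matrix recording, with and without the plant enzyme, and compare its direction with that in unmodified cells. Calcium and intermembrane ROS can both look right while the matrix behaves abnormally.

Yeast NDI1 shows how. In mouse glomus cells lacking complex I, it restores oxygen sensing and the intermembrane ROS rise, but matrix ROS climb during acute hypoxia when they would normally drop, possibly because accumulating reduced ubiquinone slows or reverses the enzyme. Loss of complex I alone leaves the drop intact, while NDI1 reverses it even in otherwise normal cells. A plant enzyme in smooth muscle could go either way, and the normal response of these cells also needs measuring.

The plan should be revised as follows.

1. Use a vector without GFP, whose fluorescence would contaminate the redox probe's signal.
2. Prepare normal and complex I-depleted cells, each with and without the enzyme. Use normal cells without it as the reference, and treat normal cells with it as an experimental group.
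3. Express matrix-targeted roGFP in each group, and intermembrane-targeted roGFP in parallel dishes. With a different enzyme, record both compartments from the outset, as its orientation in the membrane may not predict which is affected.
4. Collect the background-corrected 400/484 nm excitation ratio before, during and after the ten-minute challenge. Oxidation drives this ratio upward.
5. Close every run with 0.1 mM hydrogen peroxide, so that an unresponsive probe is not mistaken for an unchanged compartment.
6. For each compartment, compare the direction of the hypoxic change across all four groups.

If the probes respond and both compartments follow the reference, he can return to his usual readout under these conditions. If calcium responses recover but the matrix departs from the reference, he should write it up as a functional rescue with altered matrix redox signaling.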